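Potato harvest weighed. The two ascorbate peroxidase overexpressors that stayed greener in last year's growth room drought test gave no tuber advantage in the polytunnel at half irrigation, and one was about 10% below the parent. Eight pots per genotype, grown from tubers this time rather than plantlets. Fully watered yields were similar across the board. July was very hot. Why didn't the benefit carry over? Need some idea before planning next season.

Most likely the growth room result was real, but staying green doesn't translate into tubers. Ascorbate peroxidase can limit leaf damage in severe stress, whereas yield under a sustained deficit depends mainly on water transpired and on partitioning. The 10% drop could easily be noise with eight pots, so check its confidence interval before calling it a penalty.

I'd consider these explanations, in order:

1. The two tests imposed different stresses. Half irrigation lets plants adjust by closing stomata and making less canopy, perhaps with little oxidative damage to prevent. If the lines weren't greener this year, that fits. Compare a steady deficit with a severe drought followed by rewatering.
2. Heat restricted tuber growth. Warm nights and hot pots suppress tuberisation however healthy the leaves are, and dry pots get hotter. Low yields even with full watering, or sprouted and misshapen tubers, would point here. Plant earlier, shade the pots and log soil temperature.
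3. The original greenness reflected slower water use. Smaller plantlets dry their pots later and look tolerant. Check last year's photographs for size, and compare genotypes at equal soil moisture by weighing pots.
4. The planting material differed. Seed tuber size and age affect stem number and yield, and expression may have declined. Use matched tubers grown and stored together, and check leaf enzyme activity, with ascorbate in the extraction buffer to keep the enzyme stable. Sample both watered and droughted plants, including in hot weather, since stress itself can sometimes lower expression even from a constitutive promoter.

If you still have the harvest, count the tubers and measure dry matter now, since fresh weight can hide differences. Then run a short winter test on tuber-grown plants, using last year's drought protocol with matched soil moisture. If the greenness disappears, suspect the third or fourth explanation and resolve that first.

If it holds, trial full watering, steady deficit and drought with recovery next season, using 15 to 20 pots per genotype and treatment in randomised blocks. Should yield still match the parent, I'd report leaf protection without a yield benefit and stop there.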